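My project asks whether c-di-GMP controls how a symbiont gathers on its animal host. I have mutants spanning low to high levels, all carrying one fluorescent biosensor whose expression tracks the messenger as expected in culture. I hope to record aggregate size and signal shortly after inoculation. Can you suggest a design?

Use two sets of animals per strain, matched for dose and timing. One receives bacteria with only a constitutive label and provides all morphology data, including zeros. The other receives the sensor version.

The reason is that a sensor can disturb host aggregation in whichever mutant induces it most, corrupting both measurements and even reversing your size ranking. Starting with that mutant, compare aggregate area, count and compactness between sets. Interpret the sensor only for strains that agree, and report other levels as unresolved. How often this happens is unknown, so test every strain.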